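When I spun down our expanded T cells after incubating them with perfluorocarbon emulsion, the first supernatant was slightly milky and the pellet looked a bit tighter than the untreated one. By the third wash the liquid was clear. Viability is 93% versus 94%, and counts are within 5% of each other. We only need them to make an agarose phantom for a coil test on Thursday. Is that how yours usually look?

Yes, that sounds normal. The milky first supernatant is leftover emulsion, and a slightly tighter pellet is consistent with perfluorocarbon being dense. With a clear third wash and matching viability and counts, go ahead with the phantom.

- If Thursday is more than a day away, fix the cells in 2 to 4% paraformaldehyde for 15 to 20 minutes, wash, and store in PBS at 4°C.
- Mix the suspension 1:1 with 2% low-melting agarose in PBS at about 37 to 40°C. Avoid bubbles and set it on ice so the cells don't settle.
- Keep the cells concentrated, since T cells take up relatively little label. Start with 10 to 20 million in 100 to 200 µL, or more if you have them.
- Include a tube of diluted emulsion in agarose as a bright reference for finding the fluorine frequency and setting power. It also lets you distinguish weak labeling from a coil problem.

If you want a detection limit in cells, save about three million for fluorine NMR against a trifluoroacetic acid standard. Free droplets can pellet with the cells and inflate that figure, but they won't matter for a simple coil test.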